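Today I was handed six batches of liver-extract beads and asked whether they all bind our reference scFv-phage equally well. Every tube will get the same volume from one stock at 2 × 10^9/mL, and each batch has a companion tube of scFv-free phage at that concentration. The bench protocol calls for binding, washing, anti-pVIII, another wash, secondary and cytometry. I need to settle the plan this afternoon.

Does the first wash need rethinking? It would if I were screening untitred supernatants, where abundant phage stick nonspecifically and make good producers look like binders. There I would try leaving free phage in during anti-pVIII staining to steady the background. Here the phage input is identical in every tube, so there is no spread of titres to compensate for. I will wash as usual, record geometric mean fluorescence, and compare each batch with its companion control, which will also reveal any batch that is simply stickier.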